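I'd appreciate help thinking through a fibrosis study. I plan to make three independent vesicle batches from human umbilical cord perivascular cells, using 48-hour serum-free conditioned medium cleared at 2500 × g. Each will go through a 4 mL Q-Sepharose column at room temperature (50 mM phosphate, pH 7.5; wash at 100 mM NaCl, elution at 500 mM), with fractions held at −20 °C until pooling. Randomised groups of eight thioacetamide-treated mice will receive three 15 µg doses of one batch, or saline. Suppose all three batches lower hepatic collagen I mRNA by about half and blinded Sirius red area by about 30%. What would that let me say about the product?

The two readouts support each other: collagen I mRNA reflects ongoing collagen production, while Sirius red measures deposited matrix. Agreement across three independent batches also makes a single fortunate preparation an unlikely explanation.

The main question is what the eluate contains. Clearing at 2500 × g and eluting from Q-Sepharose enriches vesicles, but can also retain acidic proteins, proteoglycans and nucleic acids. These could be a substantial part of a 15 µg dose. That limits attribution to vesicles specifically, but does not undermine the activity of the product, which includes whatever consistently co-purifies.

The elution buffer also differs from saline unless it is exchanged or diluted. However, three small injections of extra salt and phosphate are very unlikely to halve hepatic collagen expression. Likewise, room-temperature processing and storage at −20 °C could damage some vesicles, but that would tend to reduce potency, and the supposed benefit was obtained with material already handled that way.

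The result would support saying that this process reproducibly yields a vesicle-enriched preparation with antifibrotic activity in thioacetamide-treated mice, lowering collagen I mRNA by about half and stained collagen area by about 30% at the tested regimen. Three batches provide good initial evidence of consistency, extending across donors only if they came from different cords. Claiming that vesicles themselves are the active ingredient would additionally require a comparison with vesicle-depleted eluate, and claiming reversal of established fibrosis would require a pretreatment baseline. Neither is needed for the conclusion that the product works in this model.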